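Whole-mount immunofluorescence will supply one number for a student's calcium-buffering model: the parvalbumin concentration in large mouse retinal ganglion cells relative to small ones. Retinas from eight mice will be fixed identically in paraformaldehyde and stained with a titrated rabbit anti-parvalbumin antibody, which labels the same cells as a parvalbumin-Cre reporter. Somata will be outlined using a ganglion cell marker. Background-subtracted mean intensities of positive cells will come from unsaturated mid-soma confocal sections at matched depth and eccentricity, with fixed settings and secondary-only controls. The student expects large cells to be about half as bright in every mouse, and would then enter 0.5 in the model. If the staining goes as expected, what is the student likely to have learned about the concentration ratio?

Let's see what else could make the large cells half as bright. Depth and eccentricity are matched, nothing is saturated, and background is subtracted. A mid-soma confocal section samples roughly the same optical volume in either cell, so size alone shouldn't do it, and blurring at the edges would tend to dim the small cells. The reporter agreement supports the antibody's specificity, although it only tells us which cells are positive.

That leaves the step from protein to bound antibody. We need a parvalbumin molecule to have the same chance of being retained and recognised in both kinds of cell. Identical fixation gives them the same solution, but cross-linking and epitope access depend on what is inside each one. And parvalbumin changes conformation when it binds calcium, which can alter antibody recognition. Fixation could preserve differences in that state, and large and small ganglion cells may well carry different calcium loads during dissection and fixation. We haven't been told that this antibody is indifferent to that.

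Would the controls catch it? Titration sets a working dilution without showing equal binding per molecule, and secondary-only controls say nothing about the primary's epitope. Eight agreeing mice wouldn't help either, because a bias tied to cell type would recur in each. So equal concentrations with half the detection efficiency would look just like half the concentration. That is particularly awkward for a buffering model, since its input could partly reflect the calcium handling it is meant to explain.

If the staining goes as expected, then, the student will have learned that positive large cells have about half the parvalbumin immunoreactivity under this protocol. A lower concentration is plausible, but the ratio remains unmeasured. I'd treat 0.5 as an assumption and run the model over a wide range that includes 1, fixing the value only after an antibody-independent measurement, such as targeted mass spectrometry of size-sorted positive somata normalised to cell volume.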